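Dear student,

Molecular dating is meant to tell us when a lineage arose. With one distant fossil for calibration, resampling the sequences can give a narrow interval, yet assembling and aligning them differently can shift the age millions of years beyond it. Every resample inherited the same processing. Repetition cannot test a choice made before the repeating began.

That brings me to your project.

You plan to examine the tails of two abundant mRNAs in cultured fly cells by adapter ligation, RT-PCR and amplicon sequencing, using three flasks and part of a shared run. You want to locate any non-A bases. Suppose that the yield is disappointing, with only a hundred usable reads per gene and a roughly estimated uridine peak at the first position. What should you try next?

Sequencing those libraries more deeply would be like drawing more resamples: the peak would sharpen, whatever its origin. With maternal mRNAs, such amplicons can make uridine look as common as adenosine at that position, while other methods barely find it there. The discrepancy is unexplained, and I can only suspect it in fly cells, but you might spend months chasing an inflated peak.

Unlike a dating analyst, you must return to the bench, since no new treatment of those reads can exclude a preparation bias. Make ribodepleted RNA-seq libraries from the same RNA and gather a few dozen reads across each UTR-tail junction. That should separate half from a few percent. Pursue the peak if its position and height hold up, and otherwise report it as possibly technical.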